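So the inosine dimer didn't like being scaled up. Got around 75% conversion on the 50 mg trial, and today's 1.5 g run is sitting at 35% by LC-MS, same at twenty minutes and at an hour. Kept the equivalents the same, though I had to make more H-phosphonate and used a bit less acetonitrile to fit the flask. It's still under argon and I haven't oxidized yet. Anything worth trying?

Yes, hold off oxidizing and try more amidite. My best bet is that the new H-phosphonate brought in water, which destroyed part of the first charge. Leftover triethylamine neutralizing the activator comes next, followed by salt that hasn't dissolved in the smaller volume. With no change since twenty minutes, waiting won't help.

Look at the flask first. If there is gum or suspended starting material, restore the trial concentration with dry acetonitrile, transferring by cannula to a larger dry flask. A little dry DMF may help with stubborn salt. Then take a phosphorus NMR if you can get one quickly. No amidite near 150 ppm, with large hydrolysis signals around 8 to 15 ppm, points to water. Plenty of surviving amidite in a clear solution points to base, and your dimer phosphite should appear near 140 ppm.

Without NMR, put three small aliquots into dry vials under argon. Add activator to one, amidite to another and both to the third, then run LC-MS after ten minutes. Judge by dimer against remaining alcohol, since amidite can hydrolyze during analysis. If activator alone works, add another 1 to 2 equivalents to the batch. Otherwise, or if you can't test, add 1 equivalent of dried amidite in anhydrous acetonitrile with its usual share of activator. Check after fifteen minutes, and add another half equivalent if conversion has risen but is still short.

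If none of the vials improves, save your amidite. Oxidize what you have today, since the phosphite won't keep well, and recover both dimer and unreacted H-phosphonate by reversed-phase chromatography. If you do top up, increase the oxidant to cover the total amidite added.

Before the next run, check the new H-phosphonate by proton and phosphorus NMR for excess triethylammonium salts and leftover phosphite, which also consumes amidite. Coevaporate it from dry pyridine, then three times from acetonitrile, and pump overnight, because a gram of foam dries far more slowly than 50 mg. If it is a triethylammonium salt that won't dissolve at 0.1 M, give it the usual dichloroacetic acid treatment and pyridine quench even if the trityl is already off, then coevaporate from acetonitrile without washing. That can get it to dissolve and couple without added activator. Try each new lot on a small scale first.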